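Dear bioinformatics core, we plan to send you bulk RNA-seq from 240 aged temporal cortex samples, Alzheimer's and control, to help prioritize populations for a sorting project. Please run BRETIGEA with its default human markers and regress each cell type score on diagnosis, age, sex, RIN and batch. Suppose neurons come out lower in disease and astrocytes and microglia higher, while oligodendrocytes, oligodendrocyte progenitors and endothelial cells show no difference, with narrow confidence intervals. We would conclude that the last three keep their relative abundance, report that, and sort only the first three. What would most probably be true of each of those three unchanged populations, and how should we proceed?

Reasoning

With 240 samples and narrow intervals, low power is a minor concern, and the model covers the obvious technical confounders. What remains is whether each score measures its named population. BRETIGEA summarizes the dominant shared variation among marker genes, so a score follows abundance only when that cell type drives those genes in bulk tissue.

Mature oligodendrocytes fit that requirement well. They are plentiful and have abundant, distinctive, tightly correlated transcripts. Variable white matter inclusion could obscure a difference, but much of that noise would have widened the intervals. Endothelial cells are scarcer, yet their transcripts are distinct enough from those of neurons and glia to give a plausible vascular signal, although disease can alter expression per cell.

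Progenitors are more troublesome. They supply little cortical RNA, and apart from a few genes such as PDGFRA, many transcripts enriched in them are also expressed by neurons, astrocytes or oligodendrocytes. A gene can be enriched per progenitor while most of its bulk signal comes from other cells. With neurons falling and astrocytes rising, those contributions could cancel and produce a precisely estimated null that says little about progenitors.

The most probable reading is therefore that oligodendrocytes roughly retain their relative share, and that endothelial cells do too, with somewhat less confidence. Neither result establishes unchanged absolute numbers or cell state. Progenitor abundance remains unknown, with a substantial risk of a missed change whose direction cannot be inferred from this score.

Proceed with sorting neurons, astrocytes and microglia, and report no detectable relative change for oligodendrocytes and endothelium. Report progenitors as unresolved, and keep them on the sorting list until counts of cells positive for both PDGFRA and OLIG2 in a subset of cases and controls justify dropping them.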